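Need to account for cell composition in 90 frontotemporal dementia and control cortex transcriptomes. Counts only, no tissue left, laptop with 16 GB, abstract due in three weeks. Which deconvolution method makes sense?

I'd use BRETIGEA. It includes brain markers, needs no reference dataset and runs in minutes on your laptop.

- Convert filtered, TMM-normalised counts to log CPM, with gene symbols as row names.
- Run brainCells with the default 50 markers. Expect lower neuronal and higher astrocyte scores in FTD.
- Plan to drop the oligodendrocyte progenitor score, which is unstable in aged cortex because its markers barely correlate. Check yours: a median pairwise correlation near 0.1 supports dropping it.
- Add the other five scores to limma alongside age, sex, RIN and batch, checking for collinearity first.

Report results with and without adjustment, because neuronal loss tracks diagnosis and correcting for it can remove real disease signal.

The scores are relative abundances, which is all covariates need to be. If you need proportions, try dtangle with a pseudobulked human cortex single-nucleus reference, but I'd leave that until the abstract is in.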